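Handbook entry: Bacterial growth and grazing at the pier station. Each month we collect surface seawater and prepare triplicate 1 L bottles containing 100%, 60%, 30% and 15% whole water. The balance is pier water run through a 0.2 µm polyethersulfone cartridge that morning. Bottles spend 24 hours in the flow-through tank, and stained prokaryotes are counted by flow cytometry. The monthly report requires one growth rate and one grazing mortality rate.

The cartridge filtrate fills 85% of the most dilute bottle and still carries about a tenth of the original prokaryotes.

1. Plan with N₀ = N[D + (1 − D)f], where N is whole-water abundance, D is the whole-water fraction and f is passage. Using f = 0.12, our diluted bottles start near 65%, 38% and 25% of N.
2. Measure f monthly as filtrate count divided by whole-water count. The usual 9-15% is provisional, and membrane materials differ.
3. Set the threshold to include dim cells, because those passing are tiny. Never subtract filtrate as a blank, since its cells are real.
4. Count every bottle at time zero and calculate k = ln(Nₜ/N₀)/t from those counts. Nominal starting values would add about 0.5 per day in the 15% bottle, exaggerating both reported rates.
5. Regress k against D, which still represents relative grazer abundance. The intercept gives growth, and the negative of the slope gives grazing.
6. Incubate filtrate alone, because its cells can multiply. They are enriched in groups such as Pelagibacterales, so dilution also changes community composition.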